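Reading quickly, I would have concluded that if targocil leaves a trait of serum-grown staphylococci unchanged, the wall polymer it targets is irrelevant. But the drug, which stops growth in broth, can let that polymer accumulate in serum even at far higher doses. The reason is unknown.

My other reading concerned common bunt, a fungal disease of wheat. Lines that hold it off outside can fail after lengthy cold storage as seedlings and greenhouse growth, probably because the chilling weakens certain resistances. In both, the artificial version promises an effect that the realistic one doesn't deliver.

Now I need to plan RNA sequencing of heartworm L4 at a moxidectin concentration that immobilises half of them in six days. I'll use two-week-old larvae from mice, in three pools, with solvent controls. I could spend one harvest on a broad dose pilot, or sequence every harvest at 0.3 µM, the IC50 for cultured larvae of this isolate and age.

The second option assumes that a treatment keeps its strength when I leave the artificial system, and organisms are often hardier outside it. Cultured larvae are my broth. At their IC50 I would be sequencing unparalysed worms, and might decide that paralysis barely alters gene expression.

With the bacteria, the fix is a different inhibitor. Here the same drug works, but host-reared L4 need something like 50–65 µM. Cultured ones are developmentally stunted, which probably accounts for the gap. That estimate rests on thin evidence, so I'll run the pilot, reaching two to three logs above the cultured value: matched vehicle and 0.3, 3, 10, 30, 60 and 100 µM. I'll check solubility in complete medium first, add 200 µM only if it dissolves, and choose the sequencing dose from responses that straddle 50% immotility.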